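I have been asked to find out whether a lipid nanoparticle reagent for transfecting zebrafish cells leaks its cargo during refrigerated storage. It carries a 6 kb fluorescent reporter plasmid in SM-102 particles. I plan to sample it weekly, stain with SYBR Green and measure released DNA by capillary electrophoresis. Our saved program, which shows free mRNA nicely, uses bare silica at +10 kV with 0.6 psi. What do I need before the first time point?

The cargo is plasmid, and our program owes its reputation to mRNA. At those settings free plasmid can run under the particle peak, so a leaking reagent might look stable.

I will try suppressing electroosmotic flow with a dynamic neutral coating and running at −10 kV with 0.6 psi. That brings a roughly 3 kb plasmid out ahead of ALC-0315 particles. However, both the overlap and the fix rest on unmeasured traces of that one plasmid, and my size and lipid may behave differently.

So I will run plasmid alone, intact particles and particles with two known spikes in both modes. I want a separate peak at the plasmid position that grows by the expected amounts, and also grows after propanol disruption. Even then, it could include DNA–lipid complexes.

Disruption raises fluorescence, so area shares won't give percent leakage. I will try calibrating intact and fully disrupted aliquots against matrix-matched standards, then dividing free by total DNA. I will start the series in a mode that passes. If neither does, I will adjust the voltage-to-pressure ratio and recheck, or use an independent assay.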